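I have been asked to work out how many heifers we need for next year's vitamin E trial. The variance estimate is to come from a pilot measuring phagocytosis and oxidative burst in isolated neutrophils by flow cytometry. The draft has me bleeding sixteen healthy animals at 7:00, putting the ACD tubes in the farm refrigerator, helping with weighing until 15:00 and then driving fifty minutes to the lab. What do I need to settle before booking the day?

The calculation is easy, but those tubes would be about nine hours old. Neutrophils enter apoptosis even in chilled blood from healthy cattle. I should expect about 90% viability through three hours, about 80% at six, and a third or more apoptotic by twelve. Burst weakens too, so my mean and variance would describe deteriorating cells and could give the wrong herd size. EDTA would buy me no time.

Isolation must therefore start by 10:00. From 180 minutes I subtract 50 for driving, 20 for packing and handover, and 20 as a margin, leaving 90 for bleeding. Since I must stay for weighing, I need a driver leaving by 8:30 and a colleague waiting at the bench. I will log every delay and use the same timetable in the trial.

The three-hour limit rests on thin evidence, so I will first process paired tubes immediately and at my longest delay. I will count how many preparations have at least 80% of their neutrophils negative for both annexin V and propidium iodide.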